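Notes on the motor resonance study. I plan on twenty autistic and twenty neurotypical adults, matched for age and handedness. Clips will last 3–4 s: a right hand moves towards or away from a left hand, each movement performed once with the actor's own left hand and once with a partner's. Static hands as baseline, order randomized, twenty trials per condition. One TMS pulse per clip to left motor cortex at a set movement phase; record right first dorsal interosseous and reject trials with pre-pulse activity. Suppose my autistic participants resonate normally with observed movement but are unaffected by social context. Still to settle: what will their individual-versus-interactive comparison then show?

The individual and interactive clips are separate performances, and motor resonance is muscle-specific: the response in first dorsal interosseous follows what the observed index finger is doing when the pulse arrives. Someone who resonates normally but ignores social context could therefore still respond differently to two clips if one showed more work by that muscle.

For that to matter, the right hand would have to do something visibly different with the partner, such as gripping in one version and merely approaching in the other, or be caught at a different stage of the action. Here the same right-hand movement appears in both versions, towards and away are each represented in both contexts, and the pulse is tied to a set phase. What changes is who owns the left hand, while I'm probing the representation of the moving right hand. Separate takes will differ slightly in speed or posture, but the whole observation effect is usually modest, roughly tens of percent at most, and small variations in the same movement should alter only a fraction of that. They are unlikely to produce an appreciable context effect. Randomized order spreads drift across conditions, and rejecting pre-pulse activity deals with participants' own contractions.

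So the autistic group's individual-versus-interactive difference should be approximately zero. Their responses should still be facilitated relative to static hands wherever the movement engages this muscle, and any towards-versus-away difference should be similar in both contexts. With twenty trials per condition, individual differences will scatter on either side of zero.

I'll report that contrast with its confidence interval, alongside the movement-versus-static contrast that demonstrates preserved resonance. If neurotypical participants are sensitive to context, their two conditions will separate while the autistic group's overlap, and the group-by-context interaction will be the test of that difference.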